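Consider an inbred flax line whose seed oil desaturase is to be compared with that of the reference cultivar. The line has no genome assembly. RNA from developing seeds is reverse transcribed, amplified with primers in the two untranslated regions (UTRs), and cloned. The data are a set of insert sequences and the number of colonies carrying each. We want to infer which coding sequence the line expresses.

Suppose duplicated first exons splice onto common downstream exons, giving transcripts A and B even in a homozygote. Let their starting amounts be a and b, and their overall amplification factors be gA and gB. With equal cloning efficiency, A's expected share of colonies is

f = a·gA / (a·gA + b·gB).

This equals its transcript share only when gA = gB. Different 5′ UTRs can alter primer binding and product length, and A wins whenever gA/gB exceeds b/a, however scarce it is.

Replicating the PCR preserves those factors. Sampling n colonies detects A with probability 1 − (1−f)^n, so 95% detection needs n = ln(0.05)/ln(1−f), but n cannot change f. Moving the forward primer can.

Therefore, amplify every line from the outset with two non-overlapping forward primers, near the start codon and farther upstream, each separately against one 3′ UTR primer. Clone all sizes and classify about twelve inserts per reaction by UTR and coding sequence. Agreement, with no recurring alternative except splice variants, supports one sequence, although both primers could miss a divergent copy. Otherwise, sequence the locus and upstream DNA, assign transcripts to copies or alleles, and report all confirmed forms.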